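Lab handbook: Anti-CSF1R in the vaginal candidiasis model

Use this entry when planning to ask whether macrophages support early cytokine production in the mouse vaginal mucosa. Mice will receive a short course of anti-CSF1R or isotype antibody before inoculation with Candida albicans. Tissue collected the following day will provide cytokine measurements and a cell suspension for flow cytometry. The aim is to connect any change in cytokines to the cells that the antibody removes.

A quick conclusion that macrophages explain a cytokine drop may name the wrong cell. In mouse tongues with acute candidiasis, four days of blockade depletes Langerin⁺ dendritic cells without clearly lowering Langerin⁻ macrophage-like cells. Vaginal tissue needs its own subset counts.

1. Include infected isotype controls, because infection itself can shift cell numbers.
2. Add counting beads and record how much tissue was digested, because percentages move whenever a neighboring population shrinks.
3. Separate live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. Avoid defining macrophages by CD64, which is also high on Langerin⁺ dendritic cells in uninfected tongue.
4. Within each Langerin⁻ subset, count Ly6C⁻CCR2⁻ presumed residents apart from Ly6C⁺CCR2⁺ recruits, because arrivals might conceal resident losses.
5. Run uninfected mice with and without antibody, because recruits can lose both markers and pass for residents.
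6. Describe the depletion by what falls. Loss of both Langerin⁺ cells and residents is broad, whereas loss of Langerin⁺ cells alone is selective within the gate. In either case, schedule a Langerin-specific depletion before attributing the cytokine change solely to those dendritic cells.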